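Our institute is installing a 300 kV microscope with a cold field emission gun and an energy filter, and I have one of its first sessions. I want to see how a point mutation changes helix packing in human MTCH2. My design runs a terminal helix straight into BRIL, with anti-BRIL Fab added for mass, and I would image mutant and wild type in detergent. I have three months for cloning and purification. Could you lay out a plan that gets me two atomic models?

Spend those three months on a different construct. With human MTCH2, even a carefully designed BRIL fusion gives clear BRIL density and a target too blurred to model. Grafting in a nanobody-binding loop from its relative UCP1, then enlarging the nanobody, gives buildable maps of roughly 3–4 Å and works for both wild-type and mutant protein in detergent. The difference probably arises because BRIL shifts relative to MTCH2, which better optics would not correct.

1. Make both proteins without BRIL, exchanging MTCH2 residues 203–222 for UCP1 residues 198–218. Your mutation needs to lie outside the replaced segment, since that native loop is lost.
2. Add the supporting substitutions L199V, A200Y and T226A to both. Whether they are required is unsettled, but the chimera carrying them is stable, monodisperse and able to insert substrates.
3. Prepare nanobody pMb65 with its first three residues deleted and the changes V5R, A17P, P27A, K89E, Q123K and Q126P. These let it bind NabFab, a Fab that recognizes nanobodies.
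4. Produce NabFab and an anti-Fab nanobody while the cloning is under way, because each sample needs all three binders.
5. Extract each chimera with 2% undecyl maltoside, then lower the detergent to 0.07% for purification.
6. Incubate target, pMb65, NabFab and anti-Fab nanobody overnight at 4°C in a 1:1.5:2:2.5 molar ratio.
7. Recover each assembled complex by size exclusion and vitrify it at 3.4–5.9 mg/ml.
8. Complete both reconstructions with global CTF refinement, reference-based motion correction and nonuniform refinement, followed by local refinement masked on MTCH2.

Order the two chimeras and the modified pMb65 now, and give the new microscope's session to those two complexes.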